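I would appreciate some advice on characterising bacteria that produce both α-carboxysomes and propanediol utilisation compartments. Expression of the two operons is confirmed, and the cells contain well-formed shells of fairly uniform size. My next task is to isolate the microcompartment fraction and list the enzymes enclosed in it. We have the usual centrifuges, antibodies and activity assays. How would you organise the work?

What stands out is that you expect one microcompartment fraction from cells making two compartment types. They need not purify together, even when their diameters match and their shells share proteins. Whichever procedure you pick may return its own enzyme with no detectable activity from the other, leaving a whole population off your list.

1. Separate the culture into halves before lysis.
2. Purify carboxysomes from the first by the standard sonication, pelleting and 10–50% sucrose gradient.
3. Purify Pdu compartments from the second by the standard B-PER II and lysozyme treatment, clarifying at 12,000 × g and pelleting at 20,000 × g.
4. Test each preparation for both Rubisco and diol dehydratase, blot for both shell families, and inspect the particles by electron microscopy.

Keep each recipe as it is, because nobody knows what causes the selectivity. Support is limited to one host, so measure carry-over in yours by taking single-operon strains through both routes. Trace any missing enzyme through the lysate and discards, and use two-colour imaging of whole cells to look for particles containing both cargoes.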